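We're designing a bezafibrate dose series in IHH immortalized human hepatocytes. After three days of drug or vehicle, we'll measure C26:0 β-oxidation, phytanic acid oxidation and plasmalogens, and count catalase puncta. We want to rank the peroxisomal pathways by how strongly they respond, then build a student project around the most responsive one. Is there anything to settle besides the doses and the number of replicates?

First establish that your cells can run all three pathways. IHH cells can lack PEX7, which imports enzymes carrying peroxisomal targeting signal 2 (PTS2). These include phytanoyl-CoA hydroxylase for α-oxidation and alkyl-DHAP synthase for plasmalogens. Catalase import and C26:0 β-oxidation are spared, so you could mistake two disabled pathways for ones that don't respond to fibrates. The defect is established in a single IHH-A5 stock, and yours may or may not share it.

1. Stain untreated IHH and HepG2 cells for catalase and peroxisomal thiolase, a PTS2 protein. HepG2 shows what successful thiolase import looks like.
2. If both proteins are punctate in IHH, import is probably intact. Confirm baseline activity in each pathway before dosing.
3. If thiolase is diffuse and catalase punctate, move the α-oxidation arm to HepG2 or control primary skin fibroblasts. The C26:0 assay remains valid in IHH.
4. Regardless of staining, measure plasmalogens against control fibroblasts in any liver line you hope to use for that arm. HepG2 can be almost devoid of them despite importing thiolase.
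5. If IHH has the import defect or low plasmalogens, run the ether lipid arm in control fibroblasts. They aren't liver cells, so keep their drug response out of any ranking of liver pathways.

If you must stay with affected IHH cells, try co-transfecting PEX7 cDNA and PTS2-GFP, and look for fluorescent puncta three days later.

Is that guaranteed to give you a usable model? It isn't. The return of import has been seen but not quantified, and whether it lasts or brings metabolism back is unsettled. You would have to measure both α-oxidation and plasmalogens before calling the cells corrected.

Hold the dose series until you have the stain and baseline measurements, then test each pathway only in cells where it works.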